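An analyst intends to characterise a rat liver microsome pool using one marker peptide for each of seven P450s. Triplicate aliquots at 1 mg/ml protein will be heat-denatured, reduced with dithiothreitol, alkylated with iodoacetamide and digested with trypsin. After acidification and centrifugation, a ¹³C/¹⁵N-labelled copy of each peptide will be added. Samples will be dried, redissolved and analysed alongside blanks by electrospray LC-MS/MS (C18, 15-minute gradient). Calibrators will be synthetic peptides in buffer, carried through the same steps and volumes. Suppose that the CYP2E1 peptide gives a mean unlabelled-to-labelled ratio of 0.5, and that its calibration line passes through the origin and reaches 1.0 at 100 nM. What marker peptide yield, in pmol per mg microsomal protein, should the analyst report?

Let's put the calibration up first. The line passes through the origin and reaches a ratio of 1.0 at 100 nM, so a ratio of 0.5 corresponds to 50 nM. Because calibrators and samples go through the same steps and volumes, we can refer that concentration straight back to the starting aliquot, with no further correction for dilution or drying.

Now we ask whether calibrators in buffer can stand in for a microsomal digest. Lipids, salts and other peptides could suppress ionisation considerably. However, the ¹³C/¹⁵N-labelled peptide coelutes with its unlabelled partner and ionises in the same way. If the matrix halves one signal, it halves the other, and we still get 0.5. To bias the ratio, we would need something selective, such as a coeluting interference in one mass transition, and nothing here suggests that. Losses during drying and redissolving cancel for the same reason, since the standard is already present.

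What about events before the standard goes in? The synthetic calibrator needs no release from a membrane protein, whereas CYP2E1 must be unfolded and cut. Incomplete digestion, or peptide left in the pellet, could put the recovered amount below the amount of enzyme originally present. That would matter if we claimed an absolute CYP2E1 content. We are asked for marker peptide yield, however, which is what this procedure measures.

So we finish with the units. A concentration of 50 nM is 50 pmol/ml, and each millilitre of starting sample contained 1 mg of protein. The analyst should report a CYP2E1 marker peptide yield of 50 pmol per mg microsomal protein.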